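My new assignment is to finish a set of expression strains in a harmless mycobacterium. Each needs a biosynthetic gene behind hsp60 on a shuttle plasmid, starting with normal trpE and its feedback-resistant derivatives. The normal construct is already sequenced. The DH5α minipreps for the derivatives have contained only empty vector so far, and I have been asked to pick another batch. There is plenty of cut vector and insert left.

Before picking anything, I should ask why nearly identical inserts behave differently. The finished wild type argues that the reagents and cells work. Had it failed too, I would troubleshoot those first. What distinguishes the others is an enzyme that ignores tryptophan, made from a promoter that E. coli recognizes. Cells receiving the right plasmid may never form colonies, even on LB and without the partner subunit gene. More minipreps are unlikely to help.

I will make the mycobacterium electrocompetent and use it as the cloning host. Fresh directional ligations will be desalted into water and electroporated directly. Ligations transform poorly, so every drop of recovered culture goes onto selective plates.

Verification must also happen without E. coli. I will pair a vector primer with an insert primer to find positives, then amplify the promoter and full coding region for digestion and sequencing.

The toxicity explanation has not been tested directly. A small side-by-side DH5α transformation will show whether the bias toward wild type repeats. Any stray variant clone there needs complete sequencing, because it may have survived by losing function.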